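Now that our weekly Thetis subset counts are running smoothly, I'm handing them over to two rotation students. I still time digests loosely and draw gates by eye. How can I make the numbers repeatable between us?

Turn what you do now into a fixed protocol and gating template, keeping the reagents that already work.

1. Time your next few digests and adopt the typical duration. Fix the enzyme lot, concentration, volume, temperature and agitation, stagger tubes, and stop each on a timer with cold EDTA buffer.

2. Specify pup age in days and photograph which nodes to take, because subset proportions change quickly with age.

3. Use one antibody master mix, saved cytometer settings with daily quality control, and reverse-pipetted counting beads.

4. Build the template from several good runs, anchored on fluorescence-minus-one controls and a reporter-negative sample if applicable. Write down when a gate may move, and analyse blind. Any RORγt gate cuts through TC I, the dimmest subset, so hold that boundary steady and label the count RORγt+ TC I.

5. Set a minimum event count. A subset with 100 events carries about 10% counting error, and one with 25 carries 20%.

Before handing over, have all three of you gate the same five files, then independently process portions of one minced node pool. The first exercise exposes gating differences and the second handling differences. Agreement within about 15 to 20% of the mean is a reasonable target for well-populated subsets.

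Repeat that comparison monthly, log the operator, and have each student process both controls and experimental animals. Regate your recent files with the template too, so the handover doesn't look like a biological change.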